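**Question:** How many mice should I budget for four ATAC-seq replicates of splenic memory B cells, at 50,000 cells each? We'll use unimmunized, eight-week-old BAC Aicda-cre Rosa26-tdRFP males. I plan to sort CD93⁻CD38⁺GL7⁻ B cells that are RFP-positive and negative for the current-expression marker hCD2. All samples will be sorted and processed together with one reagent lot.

**Best answer:** Batch effects are the usual worry, but processing everything together takes care of that.

Your budget depends on one marker rule meaning one kind of cell. Such rules are drawn from a limited range of cases, and unexamined populations that satisfy them swell the count. In Listeria typing, for instance, some strains give another serotype's PCR bands because they have gained or lost marker genes. Repeating the PCR just repeats the mistake.

Your replicates could agree just as misleadingly. Cre can fire during B-cell development, leaving permanently red naive cells that pass your CD93 exclusion once mature. With this driver and a sensitive reporter, they can make up most of that gate in young unimmunized mice. You would budget too few animals and profile mainly naive chromatin.

Not every lab finds this, so measure it before breeding. In each pilot mouse, record the RFP⁺ fraction of transitional T2 cells (b) and mature non-germinal-centre cells (f). If b/f approaches one, development could explain nearly all the label. Cre-negative controls won't reveal that.

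Then demand separate evidence of memory: either IgM⁻IgD⁻ cells with IgG or IgA, or, sorted separately, non-marginal-zone IgM⁺ cells bearing CD73, CD80 or PD-L2. You will lose marker-negative memory. Divide 50,000 by the yield per spleen from your chosen gate, round up, and pool that many mice for each of your four replicates.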